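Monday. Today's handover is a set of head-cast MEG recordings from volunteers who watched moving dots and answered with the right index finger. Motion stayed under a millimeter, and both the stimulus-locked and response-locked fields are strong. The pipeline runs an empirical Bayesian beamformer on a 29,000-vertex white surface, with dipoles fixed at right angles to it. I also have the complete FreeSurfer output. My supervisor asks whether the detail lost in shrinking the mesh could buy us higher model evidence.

My first instinct is to put the original normals back, but the sizes argue against it. That correction is about 10° on the white surface, as is patch averaging, and orientation errors only start to show at around 15°. I would be polishing something the sensors cannot see.

Columns need not leave the white matter perpendicularly anyway. White-to-pial link vectors allow for that and sit some 25° off the normals, which makes them the change worth trying.

So I will carry one vertex selection and one triangulation across both surfaces, subtract each white coordinate from its paired pial coordinate, and scale the result to unit length. The dipole locations stay put. Before running anything slow, I will compute atan2(‖a × b‖, a · b) between old and new directions a and b, both pointing outward. A mean under 15° would lower my hopes.

Next come fresh lead fields and inversions of identical data. For each volunteer, links win if free energy climbs by over 3 and lose if it drops by over 3. The approach has had little testing, and I can claim only better fit, not anatomical truth.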